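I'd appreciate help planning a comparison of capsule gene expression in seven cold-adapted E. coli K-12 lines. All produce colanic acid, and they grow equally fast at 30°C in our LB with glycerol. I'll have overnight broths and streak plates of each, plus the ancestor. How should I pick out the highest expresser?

Reply: Unequal growth would ordinarily be the first worry, but your lines keep pace.

The risk lies in using the handiest outward sign, because activity can be high without completing the route to that sign. Mouse hunger neurons, for instance, can respond to Gs signalling without detectably making the usual marker, c-fos, for unknown reasons. Your handy sign is slime, and picking by it could lose you the very line you want.

Streak plates cannot rank expression. They probably show mostly how much polymer is shed, and a less mucoid line can express much more. Use RT-qPCR for wza, backed by rprA, in exponential and overnight samples, normalising to 16S rRNA and the ancestor. Anchored capsule can also prevent pelleting, so first give 1 ml ten minutes at 3,300 × g. If it is still cloudy, take RNA from the whole broth.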